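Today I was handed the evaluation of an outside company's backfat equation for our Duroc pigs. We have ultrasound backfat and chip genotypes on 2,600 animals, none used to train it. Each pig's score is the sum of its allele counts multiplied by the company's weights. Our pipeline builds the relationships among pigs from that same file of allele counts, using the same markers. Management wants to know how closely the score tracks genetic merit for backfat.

My first decision is whether the score needs a residual. It would if I were describing relationships with a recorded pedigree, because wrong parents and genotyping or imputation errors make scores vary in ways that such a pedigree cannot follow.

Here, though, the scores and relationships come from one genotype matrix. With centred allele counts Z and weights b, the score is Zb plus a constant, and the relationship matrix K is proportional to ZZ′. Any miscalled genotype enters both alike, so no part of the score lies outside the marker-based animal effect. I can use the usual setup.

I will fit score = mean + animal jointly with backfat = fixed effects + animal + residual by REML, using K and an unstructured 2 × 2 genetic covariance matrix. The score's residual variance stays at a tiny constant for numerical stability, with no residual covariance. Then I will divide the genetic covariance by the square root of the product of the genetic variances and give management that accuracy with its standard error.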